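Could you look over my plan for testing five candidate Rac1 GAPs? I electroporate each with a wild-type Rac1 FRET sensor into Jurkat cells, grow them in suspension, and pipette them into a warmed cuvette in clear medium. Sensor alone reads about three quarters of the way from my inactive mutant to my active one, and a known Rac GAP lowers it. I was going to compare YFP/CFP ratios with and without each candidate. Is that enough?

Yes, go ahead with the cuvette. Suspension readings can hide GAPs when adherent cells are trypsinized and the sensor drops to baseline before measurement. Your Jurkat cells already grow in suspension, so nothing is being detached, and your controls show room for a decrease. Subtract a sensor-free blank, divide emission near 527 nm by emission near 475 nm, and compare each candidate with sensor alone over at least three independent electroporations. Keep your current controls in every run. A consistent fall counts as a hit, though it does not establish direct action.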